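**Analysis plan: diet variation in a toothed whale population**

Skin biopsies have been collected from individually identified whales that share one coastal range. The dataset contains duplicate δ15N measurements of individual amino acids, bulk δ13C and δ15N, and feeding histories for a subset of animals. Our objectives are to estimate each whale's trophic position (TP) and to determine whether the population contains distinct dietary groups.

**Estimator.** We will use proline and phenylalanine δ15N in TP = 1 + (Pro − Phe − 3.1)/4.5. The conventional glutamic acid equation assumes more enrichment per step than whales show and can fall two levels short. Proline yields plausible values in Norwegian killer whale skin, but it lacks support from controlled feeding, and agreement elsewhere is inconsistent.

1. **Screening.** We will find the peak size below which duplicates diverge and exclude those measurements.

2. **Validation.** Whales with documented diets will be evaluated first, against an expected TP of one plus the diet-weighted mean of their prey. If agreement is poor, no conclusions will rest on TP. Any added species, tissue or population will require its own validation.

3. **Estimation.** The same enrichment factor, 4.5‰, will apply to all animals. A second run with 5.5‰ will serve solely as a sensitivity test, because that value was fitted retrospectively to fish-eaters.

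4. **Uncertainty.** We will report SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are analytical standard deviations. This amounts to roughly 1.5 levels at TP 4.

5. **Comparisons.** Animals will be compared only within this population and tissue, where much of the error is shared. We will make no rankings across species, which the formula can misorder.

6. **Baseline.** Summed phenylalanine and lysine will be regressed against bulk δ13C and δ15N. Strong relationships will suggest different baselines, while weak ones will favor trophic enrichment as the explanation for elevated phenylalanine.

7. **Dietary groups.** TP can miss modest differences, and threonine is undependable in skin. We will cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, using Euclidean distance and complete linkage. Animals with feeding histories will supply the labels. Assignments will be treated as provisional and as describing recent months only.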